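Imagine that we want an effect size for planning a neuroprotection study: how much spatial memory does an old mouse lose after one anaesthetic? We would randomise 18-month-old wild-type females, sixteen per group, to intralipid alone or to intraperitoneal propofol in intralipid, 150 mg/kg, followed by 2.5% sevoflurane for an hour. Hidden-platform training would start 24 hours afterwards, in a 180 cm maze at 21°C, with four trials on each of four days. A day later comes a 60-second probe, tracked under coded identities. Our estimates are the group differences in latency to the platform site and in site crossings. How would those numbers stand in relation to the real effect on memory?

We would naturally read a longer latency and fewer crossings in the anaesthetised group as the memory cost of the anaesthetic. Both measures also depend on swimming, however, so we might wonder whether a drowsy or clumsy mouse could pass for a forgetful one.

For that to happen, sedation would have to last until testing. Sevoflurane is largely exhaled within minutes to hours, and mice recover from a single propofol dose within hours, even allowing for old age. Training starts a full day later, and the probe that supplies our numbers falls about five days after exposure. We therefore have no good reason to expect drug-induced slowing by then, and the tracks will give us swim speeds anyway.

The obvious reading holds. With randomised groups and coded tracking, our differences should be fair estimates of the effect on spatial learning and memory under this regimen. Sixteen mice per group will leave appreciable sampling error, particularly for crossings, so we would carry both estimates into our planning with their confidence intervals.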